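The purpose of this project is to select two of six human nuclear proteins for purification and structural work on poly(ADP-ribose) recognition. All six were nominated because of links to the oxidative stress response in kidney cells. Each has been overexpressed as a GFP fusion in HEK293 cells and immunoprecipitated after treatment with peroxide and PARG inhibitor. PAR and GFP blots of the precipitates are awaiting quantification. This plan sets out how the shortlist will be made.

No candidate will be rejected until we know that cells expressing it produce PAR. A co-precipitated band depends on polymer supply as well as association. CHD6, for example, greatly diminishes peroxide-induced PAR when overexpressed, and inhibiting PARG does not make up for the missing synthesis. Ranking the existing blots could thus discard a good target. Such suppression cannot be assumed for our candidates and will be measured for each.

Cultures expressing each fusion or GFP alone will receive 5 µM PARG inhibitor, with or without 1 mM peroxide, for one hour. Where total PAR rises normally, the existing blot will be accepted. Where induction collapses, a blank will be treated as uninformative and the candidate retested as follows.

1. The candidate, GFP and the established binder GFP-CHD4 will be expressed in separate HEK293 cultures without peroxide.
2. Cells will be lysed in cold 50 mM Tris pH 7.5, 150 mM NaCl, 0.2 mM EDTA, 1% NP-40 and 1 mM DTT containing protease, PARP and PARG inhibitors. Lysates will be briefly sonicated and cleared.
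3. Streptavidin-agarose will receive 50 µL of 10 µM biotin-PAR or free biotin in PBS for 30 minutes at 4°C. Another known ligand, where available, will provide positive control beads.
4. Beads will be quenched for 15 minutes in 80 µM biotin and washed twice.
5. Each 5 µL of packed beads will rotate with 2 mg of extract for two hours at 4°C, followed by up to five lysis buffer washes and elution in hot SDS sample buffer.
6. All inputs and eluates will be immunoblotted for GFP.

A retested candidate will qualify if PAR beads retain it, biotin beads do not, and GFP alone binds neither. Runs in which CHD4 fails will be repeated.

Among qualifying proteins, priority will go to those whose recruitment to laser damage is abolished by PARP inhibition and prolonged by PARG inhibition. Because either extract assay can reflect a bridging protein, structural work will begin only after a small purified batch binds PAR directly.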